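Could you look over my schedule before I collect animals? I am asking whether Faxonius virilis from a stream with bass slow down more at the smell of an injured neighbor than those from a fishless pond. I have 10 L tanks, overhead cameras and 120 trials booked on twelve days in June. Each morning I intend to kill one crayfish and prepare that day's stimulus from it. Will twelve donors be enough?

Wound rinse from this species remains active for about a month if promptly frozen, so three donors will do. Twelve would cost four times as many animals and make donor differences inseparable from day effects.

Take three crayfish, including both sexes, chill them for ten minutes, and kill them by splitting along the midline, without anesthetic. Cut across both claw palms and three abdominal joints, then flush each of the ten cut faces per animal with 10 mL of water. Filter and combine everything, and put fifteen 20 mL tubes straight into a −20°C freezer.

Each morning, thaw one tube and make it up to 200 mL. That provides ten 20 mL doses, to be used within about 3.5 hours. You have a comfortable margin, because even a hundredfold dilution normally works. Discard what remains.

Freezing has not worked for every lab, so first confirm that a spare tube suppresses movement more than water does. Then run both populations and water controls across all your dates, watching for a shrinking response.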